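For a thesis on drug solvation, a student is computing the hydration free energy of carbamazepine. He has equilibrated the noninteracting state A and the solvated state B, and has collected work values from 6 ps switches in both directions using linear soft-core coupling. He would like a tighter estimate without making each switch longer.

**1. What probably limits his precision?**

Water cannot leave the bulky solute's volume promptly. Its late, irreversible expulsion separates the forward and negated backward work distributions, and extra switches do not reduce that separation.

**2. How should he change the path?**

He should apply enveloping distribution sampling on top of soft-core:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT.

After measuring each end state's mean μ and standard deviation σ of ΔU = U_B − U_A, he sets E = (1−λ)μ_A + λμ_B and begins at s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Because s is negative, any configuration whose ΔU lags above E is coupled more strongly, which drives water out sooner.

**3. How does he finish and verify the calculation?**

He varies λ linearly both ways, records work including the offset's contribution, and adds E(1) to the A-to-B Bennett acceptance ratio estimate. Mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, should drop below its linear value. If the distributions still barely overlap, he needs longer switches after all.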